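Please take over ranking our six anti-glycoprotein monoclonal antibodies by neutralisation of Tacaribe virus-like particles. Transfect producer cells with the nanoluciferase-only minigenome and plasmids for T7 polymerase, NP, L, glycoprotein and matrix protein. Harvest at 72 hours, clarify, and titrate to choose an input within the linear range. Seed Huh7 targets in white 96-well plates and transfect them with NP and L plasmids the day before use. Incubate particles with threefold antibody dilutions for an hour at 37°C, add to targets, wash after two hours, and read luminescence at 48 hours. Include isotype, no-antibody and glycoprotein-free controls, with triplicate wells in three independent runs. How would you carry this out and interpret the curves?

Following a particle through this assay, I see it spend an hour with antibody, get two hours to attach and enter, and then deliver its minigenome to a cell already making NP and L. Those proteins amplify and transcribe the encapsidated template, so the targets need no T7 polymerase. Transfection the previous day should supply them through the important part of the incubation.

Could infection spread after the antibody is washed away, disguising neutralisation? The minigenome encodes only nanoluciferase, and the targets receive no glycoprotein or matrix plasmid, so they cannot assemble infectious progeny. The 48-hour signal should therefore reflect the original entry event. Some particles may decay during the hour at 37°C, but the no-antibody control undergoes the same wait.

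I take reporter carryover more seriously, because nanoluciferase is bright and stable, and clarification will not remove enzyme released by producer cells. However, washing removes most free enzyme, amplification favours newly made signal, and the glycoprotein-free preparation estimates what remains without glycoprotein-mediated entry. Saturation could also conceal partial neutralisation, but the input titration addresses that. Isotype controls cover nonspecific antibody effects.

For interpretation, I would scale each plate between its glycoprotein-free background and no-antibody signal, then fit inhibition against log concentration. I would rank by half-maximal inhibitory concentration and report maximum inhibition alongside it, since a potent antibody can still leave a resistant fraction. Curves that never reach 50% get a value above the highest concentration tested, and antibodies that cannot be separated across runs share a rank.

I would go ahead as planned, using the same titrated input for all six antibodies. I am fairly confident that the design covers the main risks of a misleading ranking, which will describe how well each antibody blocks particle entry into Huh7 cells.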